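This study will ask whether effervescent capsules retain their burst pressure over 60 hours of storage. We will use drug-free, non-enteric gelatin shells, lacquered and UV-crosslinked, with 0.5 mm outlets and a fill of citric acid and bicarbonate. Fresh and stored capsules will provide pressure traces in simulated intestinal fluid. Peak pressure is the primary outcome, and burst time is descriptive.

Each trace arises as wetted powder releases gas until the outlet fails. Pre-dried acid slows that rise and more than halves the peak, so drying for storage would compromise our primary outcome from the start.

All capsules will therefore contain undried monohydrate and be assembled and foil-pouched at 15–19% relative humidity, then held at room temperature without desiccant. We will calculate stored-to-fresh ratios separately for mean pressure and mean time, expecting similar peaks that arrive later. A delayed burst with preserved pressure will count as a pass.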